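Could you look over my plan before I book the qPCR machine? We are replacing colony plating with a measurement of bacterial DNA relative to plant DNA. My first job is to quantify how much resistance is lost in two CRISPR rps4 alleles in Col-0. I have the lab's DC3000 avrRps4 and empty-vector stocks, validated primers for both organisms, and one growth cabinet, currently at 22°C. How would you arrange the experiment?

The most valuable change is to run your cabinet at 24°C, for both growth and infection. At 22°C, Col-0 without RPS4 can restrict these bacteria about as well as wild type, partly thanks to SNC1, a resistance gene particular to this accession. At 24°C that cover can disappear entirely while wild type stays resistant. Because the masking affects bacterial growth itself, qPCR is as vulnerable as plating, and two good alleles could look like failed edits.

1. Put a logger level with the rosettes and go by its reading. Avoid extra heat, since wild type also loses resistance by 28°C.

2. Raise wild type and both alleles together for four weeks, with eight-hour days, 70% humidity and 90–140 µmol photons/m²/s.

3. Infiltrate each line with each strain separately at 5×10⁴ CFU/mL. Collect tissue on days 0, 2 and 4. Plate a subset too, because DNA from dead bacteria also amplifies.

4. Express each sample as log10 of its bacterial-to-plant DNA ratio. A line's protection is its empty-vector mean minus its avrRps4 mean on the same day. Wild-type protection minus an allele's protection is the loss you want.

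5. Run a second batch at 22°C with light and humidity unchanged. The 24°C window comes from a single lab and experience elsewhere is mixed, so this checks whether it holds in your cabinet.

6. Read the controls before concluding anything. Strong, equal protection in all lines calls for a slightly warmer retest before any claim of redundancy. Unprotected wild type suggests overheating or a failed assay. Low empty-vector loads in a mutant indicate raised basal defense.

7. Confirm differences with fresh sowings, and label every estimate with its accession and temperature.

If you later want to identify the backup, compare wild type, rps4, an snc1 loss-of-function line and the double mutant at both settings. RPS4B deserves the same test.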